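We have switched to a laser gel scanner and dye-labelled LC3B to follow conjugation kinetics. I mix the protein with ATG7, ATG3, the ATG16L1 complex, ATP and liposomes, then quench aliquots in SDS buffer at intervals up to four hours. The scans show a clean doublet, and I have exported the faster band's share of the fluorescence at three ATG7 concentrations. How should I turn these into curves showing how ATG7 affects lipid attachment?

Before fitting anything, repeat the series with a membrane separation. ATG7 uses ATP to AMPylate LC3B, and this soluble intermediate can migrate alongside the lipid conjugate. Both carry your dye, so the scanner adds them together. Raising ATG7 could strengthen the faster band without attaching more protein to lipid.

1. Preclear the protein stocks by centrifugation. At each ATG7 concentration, include a reaction without ATG3, which permits AMPylation but prevents conjugation. Also prepare liposome-free and ATP-free reactions. The latter lose both products and cannot distinguish them.
2. At each time, spin an aliquot at about 180,000 × g for 30 minutes before adding any SDS. Your quenched samples cannot be used because their membranes have dissolved.
3. Immediately collect all the supernatant. Make it and the pellet up to identical volumes in sample buffer.
4. Load equal volumes, scan below saturation, and subtract local background.
5. Plot **100 × fast pellet fluorescence / total LC3B fluorescence in both lanes**. Fast material in the supernatant contributes only to the total.

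The reaction can continue during centrifugation, so keep handling times constant and avoid interpreting differences of a few minutes. Use the pellets without ATG3 or liposomes to assess sticking to the tube, and confirm membrane recovery with a lipid tracer in another colour. Spin longer or use flotation if recovery is poor.

Do not subtract one blank value from the old curves, since the intermediate may accumulate and be consumed differently in each reaction. The evidence for overlap comes from long incubations with a TECPR1 ligase, so its extent with your labelled protein needs checking. If the fast soluble band is a negligible share of LC3B at every time and ATG7 concentration, you can fit your original, directly quenched series.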